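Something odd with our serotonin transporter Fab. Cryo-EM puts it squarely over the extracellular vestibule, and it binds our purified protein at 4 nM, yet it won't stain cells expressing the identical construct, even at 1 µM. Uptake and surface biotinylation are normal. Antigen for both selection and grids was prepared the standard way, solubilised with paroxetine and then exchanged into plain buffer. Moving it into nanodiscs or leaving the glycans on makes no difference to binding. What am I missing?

My best bet is that your purified transporter still contains paroxetine, and the Fab recognises the drug-bound, outward-open state. Paroxetine binds with subnanomolar affinity and leaves slowly, so it can survive buffer exchange and would have followed the protein into nanodiscs.

Preincubate cells with 1 µM paroxetine for 30 minutes at 37 °C in sodium-containing buffer, then stain with 100 nM Fab, keeping the drug present. Include vehicle and untransfected controls. Also check your map for density in the central site, and confirm by testing protein that has never seen paroxetine.

If staining appears, try escitalopram or cocaine. Rescue by unrelated inhibitors points to conformational selectivity, whereas rescue by paroxetine alone suggests a drug-specific shape or direct contact.

If cells stay dark, check detection, since anti-Fc secondaries miss Fabs and monovalent binders can wash off. Run antigen-coated beads through the same protocol, then try directly labelled Fab without washing. Less likely, purification has stabilised a state that is rare in cell membranes even with drug. Binding that appears only after solubilising the cells would support that.

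Should paroxetine rescue it, you can simply include the drug for staining. For untreated cells, reselect on ligand-free transporter, alternating with live cells and counterselecting against the paroxetine complex.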